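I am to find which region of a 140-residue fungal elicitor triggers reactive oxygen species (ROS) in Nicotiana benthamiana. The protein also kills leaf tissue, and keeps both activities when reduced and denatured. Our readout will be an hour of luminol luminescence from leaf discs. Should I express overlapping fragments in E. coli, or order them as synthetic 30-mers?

Fragments could miss an epitope assembled by folding, but this protein works when denatured.

What gives me pause is using a bare snippet to speak for a sequence within a protein. A snippet can keep one activity and lose another, perhaps through poor stability or altered shape. Free elicitor peptides can trigger ROS yet leave tissue alive, although the same segment kills at 1 µM on a His-tagged maltose-binding protein carrier.

For that to mislead me, though, I would have to draw a conclusion from a surviving leaf. I won't be scoring death at all, and ROS is the response that those peptides retain.

I'll order the 30-mers, screen at 1 µM, retest negatives at 10 µM, and trim the overlap shared by the active ones.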